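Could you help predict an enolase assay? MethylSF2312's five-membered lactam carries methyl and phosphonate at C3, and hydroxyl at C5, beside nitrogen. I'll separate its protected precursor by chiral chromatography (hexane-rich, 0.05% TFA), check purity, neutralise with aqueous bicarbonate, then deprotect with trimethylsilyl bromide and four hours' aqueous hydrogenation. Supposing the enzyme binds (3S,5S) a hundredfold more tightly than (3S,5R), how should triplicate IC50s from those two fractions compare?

A carbon bearing hydroxyl next to a lactam nitrogen is a hemiaminal. It can open to an aldehyde and close again from either face, so C5 epimerises readily in water, helped by acid or base. C3 is quaternary and keeps its configuration.

Your two fractions differ only at the labile centre. They may look pure straight off the hexane-rich column, but that check comes before aqueous bicarbonate, acidic trimethylsilyl bromide treatment and four hours in water. Those steps, followed by time in assay buffer, should bring both to the same equilibrium mixture of (3S,5S) and (3S,5R).

I therefore expect essentially identical IC50s, within triplicate scatter, despite the hundredfold binding preference. Both will mainly reflect the 5S epimer. If it made up half the mixture, for example, each IC50 would be roughly twice that of pure 5S. NMR of both final products in aqueous buffer should show the same diastereomer ratio. To establish the C5 preference, use a structure of the bound inhibitor or analogues that cannot ring-open.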